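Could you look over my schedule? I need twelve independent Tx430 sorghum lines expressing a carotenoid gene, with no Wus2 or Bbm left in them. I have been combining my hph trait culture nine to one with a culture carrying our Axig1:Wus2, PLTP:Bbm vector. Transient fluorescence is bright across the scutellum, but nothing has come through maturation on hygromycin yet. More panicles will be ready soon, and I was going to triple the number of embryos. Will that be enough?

Replace the morphogene vector with one carrying PLTP:Wus2 and PLTP:Bbm before you dissect again. Your desired cells receive only the carotenoid construct, so they rely on WUS from adjacent cells. Axig1 serves a cell's own needs but is probably too weak to supply others. Bright fluorescence confirms delivery only, and tripling a yield near zero gains little.

Keep your ratio, with each culture at OD550 0.7. Infect 1.5–2 mm embryos for five minutes, including single-culture controls. Give them seven days of dark co-cultivation at 24°C and seven days of rest, then mature on 20 mg/L hygromycin and root without it.

Genotype for the trait, hph and both morphogenes. Expect to discard some escapes and up to half of the positives. Check siblings by adaptor-ligation PCR of T-DNA junctions, alongside wild type.

At a planning rate of 0.10 clean events per embryo, twelve lines need 120 embryos. Prepare 240, and revise after the first batch. My diagnosis rests on limited evidence, so run a few plates with the old helper alongside if you want to confirm it.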